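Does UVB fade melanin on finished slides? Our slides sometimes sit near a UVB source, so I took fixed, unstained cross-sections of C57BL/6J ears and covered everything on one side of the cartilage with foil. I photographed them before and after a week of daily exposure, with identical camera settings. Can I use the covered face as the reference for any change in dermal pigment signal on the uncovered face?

Yes, you can. The covered face becomes a poor reference when a living mouse receives repeated UVB on one side of its ear, because dermal melanin can decline on the other side. That situation calls for unirradiated animals. Your tissue was fixed before exposure, so it cannot mount that response. For each section, divide the after signal by the before signal on each face, then divide the uncovered result by the covered result. Average within each donor mouse and report a confidence interval. A value below one indicates fading.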